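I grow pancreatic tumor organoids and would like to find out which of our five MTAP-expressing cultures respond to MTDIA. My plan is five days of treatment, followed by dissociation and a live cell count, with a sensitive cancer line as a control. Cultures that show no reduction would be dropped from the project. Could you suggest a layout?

Extend treatment to 12 days, with 20 µM methylthioadenosine (MTA), before dropping any culture. Prostate cancer lines given MTDIA plus MTA appear resistant at four to six days, then respond at nanomolar doses by day 12. Without the added MTA, they remain insensitive throughout. Whether pancreatic organoids share that delay is unsettled, so treat a flat five-day result as unresolved. Your control line establishes that the compound is active, but it may respond much sooner than the organoids.

Give each culture four treatments in triplicate: vehicle, 100 nM MTDIA, 20 µM MTA, and the two together. Renew medium and compounds every 48 hours. Count on days 4, 8 and 12, using parallel wells if dissociation disrupts growth, and leave the controls room to expand. Compare the combination with MTA alone, so that any effect of the supplement is not credited to the inhibitor.

Keep any culture with clearly fewer cells in the combination, even if that appears early. Carry the others to day 12, and set aside only those still matching their MTA-only wells.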